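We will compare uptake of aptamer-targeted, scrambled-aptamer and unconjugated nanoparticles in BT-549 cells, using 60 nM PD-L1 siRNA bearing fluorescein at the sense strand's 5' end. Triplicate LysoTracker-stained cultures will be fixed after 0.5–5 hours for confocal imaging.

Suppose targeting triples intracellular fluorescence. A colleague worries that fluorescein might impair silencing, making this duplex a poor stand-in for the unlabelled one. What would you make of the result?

An siRNA silences through its antisense strand, which Argonaute retains while the sense strand is discarded. The guide's 5' end must fit a binding pocket in Argonaute, but a dye on the sense strand's 5' end leaves it untouched and is generally well tolerated.

Could the label nevertheless mislead here? The readout is uptake, which happens before silencing and depends on the particle and its aptamer. To create a threefold difference, fluorescein would have to alter delivery by one formulation selectively, yet all three carry the same duplex, and the dye adds only a few percent to that cargo's mass. Even some loss of silencing potency would leave the comparison intact.

I would read the result as roughly threefold greater siRNA accumulation with targeting. If the scrambled and unconjugated particles are similarly low, the gain is attributable to the aptamer's sequence, and LysoTracker overlap over time will indicate how much cargo lies in late endosomes and lysosomes. The labelled duplex is a suitable stand-in for this experiment.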